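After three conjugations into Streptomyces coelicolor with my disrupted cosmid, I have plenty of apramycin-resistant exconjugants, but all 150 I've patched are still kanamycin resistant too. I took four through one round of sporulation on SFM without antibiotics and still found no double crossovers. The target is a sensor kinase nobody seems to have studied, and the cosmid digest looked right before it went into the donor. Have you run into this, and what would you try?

My best bet is that you haven't screened enough progeny yet, although a sick or lethal mutant is possible. Getting only single crossovers is common, especially when the gene lies near one end of the cosmid insert. Check that first, and if either flank is only a kilobase or two, switch to a cosmid with the gene more central.

Otherwise, take six to eight independent exconjugants through two or three rounds of sporulation without kanamycin. Plate spore dilutions on SFM with apramycin to exclude wild-type revertants, then replicate onto Difco nutrient agar with apramycin, with and without kanamycin. Screen a thousand or more, and include tiny, late and bald colonies. A mutant that can't sporulate disappears from spore preps, so plate fragmented mycelium too.

Meanwhile, PCR across the target in cosmid recovered from the donor. Undisrupted copies can escape notice on a digest, and a misplaced cassette would undermine everything. Confirm that your kanamycin plates kill the parent as well.

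If you still get nothing, integrate a second copy on a hygromycin vector such as pMS82 and repeat alongside an empty vector control. Double crossovers only with the extra copy fit essentiality, but the copy may just make a viable mutant easier to recover, so test growth after removing or depleting it before calling the gene essential. If neither strain gives double crossovers, suspect polarity and include the downstream genes. Losing a kinase can also leave its response regulator harmfully active, so try deleting the pair together.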